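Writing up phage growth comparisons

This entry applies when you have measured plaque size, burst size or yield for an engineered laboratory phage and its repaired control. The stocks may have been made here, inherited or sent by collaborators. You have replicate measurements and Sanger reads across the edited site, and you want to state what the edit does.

Sequence both working stocks genome-wide before assigning the phenotype to the edit. Even a reputable source can supply a pair that is correct at the target and mismatched elsewhere.

1. Extract DNA from the lysates you assayed, plus the parent if available. Minimise passage, which introduces variants.
2. Align everything to one reference so that calls are comparable. Check edit boundaries, substitutions, indels, large deletions and foreign DNA, and note unresolved repeats.
3. Record coding effects and frequencies (supporting reads divided by total reads at the site), because intermediate frequencies suggest mixtures.
4. Compare the stocks directly. A genuine repair retains essentially all the mutant's near-fixed variants outside the target. Any unshared variant could create, inflate or hide an effect in every replicate.
5. If the edit is the sole difference, credit it, allowing for effects on adjacent genes. Otherwise, remake the pair from one clone and resequence, since fresh constructs also acquire mutations.

Meanwhile, report the measured difference, stating that only the target was verified and other mutations remain possible.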